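Seeing two genes overlap in a digital embryo atlas, a hurried reader concludes that one tissue expresses both. But when separate scans are warped onto a common template, signal from a thin outer layer can land in the tissue beneath, probably through limited resolution and poor landmarks.

Bacteria fished from a mixture with antibody-coated beads invite a related mistake. The catch can include other species stuck to the target, probably by surface proteins, however specific the antibody. The mechanisms differ, but both methods turn being next to something into being part of it.

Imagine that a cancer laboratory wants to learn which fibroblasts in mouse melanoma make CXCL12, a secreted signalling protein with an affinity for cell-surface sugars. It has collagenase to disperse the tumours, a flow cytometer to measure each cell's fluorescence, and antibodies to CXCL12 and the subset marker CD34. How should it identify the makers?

The tempting method is to block secretion with brefeldin A, make the membranes permeable and add antibody. But a cytometer cannot tell a cell's outer layer from its interior, any more than the atlas can an embryo's. Protein stuck outside comes along like the unwanted bacteria, making collectors look like manufacturers. In these tumours, most CXCL12 on CD34-low fibroblasts is indeed outside.

Blocking secretion leaves that coating in place, and an irrelevant control antibody cannot expose it, because the staining is specific. The laboratory should split each sample, staining half while intact and cold and half after permeabilization, under matched conditions. With backgrounds removed, total minus surface approximates what is inside. Even that could have been swallowed, so it should also measure CXCL12 messenger RNA in each subset and require the two results to agree.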